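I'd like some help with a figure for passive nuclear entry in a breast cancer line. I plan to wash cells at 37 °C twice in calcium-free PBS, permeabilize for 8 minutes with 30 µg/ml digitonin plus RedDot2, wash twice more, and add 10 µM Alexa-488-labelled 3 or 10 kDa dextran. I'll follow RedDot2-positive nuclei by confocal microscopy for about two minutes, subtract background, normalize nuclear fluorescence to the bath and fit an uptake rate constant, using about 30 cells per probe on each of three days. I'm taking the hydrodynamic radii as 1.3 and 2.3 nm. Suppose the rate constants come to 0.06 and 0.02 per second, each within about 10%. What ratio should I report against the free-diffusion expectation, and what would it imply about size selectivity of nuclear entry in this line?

Report a 3 kDa to 10 kDa rate ratio of 3.0 ± 0.4, against about 1.8 for free diffusion. The roughly 1.7-fold excess implies modest size selectivity, consistent with sieving by nuclear pores.

Diffusion scales inversely with radius, so the expected ratio is 2.3/1.3, and two 10% errors combine to about 14%. Digitonin could mimic sieving if crossing the plasma membrane were rate-limiting, but this treatment normally admits proteins much larger than either dextran while sparing the cholesterol-poor nuclear envelope. Both probes should fill the cytoplasm within a few seconds, well ahead of your nuclear time constants of 17 and 50 seconds. Two sizes cannot, however, define a cutoff.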